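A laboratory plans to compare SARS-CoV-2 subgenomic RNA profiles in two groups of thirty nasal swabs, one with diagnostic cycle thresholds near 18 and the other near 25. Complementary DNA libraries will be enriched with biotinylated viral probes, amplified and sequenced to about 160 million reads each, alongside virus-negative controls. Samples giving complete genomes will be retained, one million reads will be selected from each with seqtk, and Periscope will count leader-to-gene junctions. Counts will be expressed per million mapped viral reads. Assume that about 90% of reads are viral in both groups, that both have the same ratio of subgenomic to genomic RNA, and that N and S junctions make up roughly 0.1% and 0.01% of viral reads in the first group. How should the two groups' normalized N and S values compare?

Your groups differ by seven cycles, or roughly 130-fold in starting viral RNA, so the question is whether any step turns that into a difference in junction frequency.

I would first consider what seqtk discards, since one million reads is under 1% of each library. At 90% viral, you retain about 900,000 viral reads, giving roughly 900 N and 90 S junctions. Sampling noise is then about 3% and 11% per sample, and the chance of missing either is negligible. Dropout would matter for junctions some thirty to a hundred times rarer than S. Random selection does not shift the expected proportions, and Periscope applies the same criteria to both groups.

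The probes and streptavidin beads also do more than remove host material. A junction fragment matches a genomic probe over only part of its length, so washing could lose it preferentially. That could bias absolute values, but it should act similarly in both groups. To separate them, capture preference would have to change substantially with viral load, and the equal viral read fractions give no reason to suspect that.

Reverse transcription, cleanup and amplification can leave many reads descended from few molecules, particularly in the weaker samples. However, a cycle threshold of 25 still represents a substantial input, and requiring complete genomes removes the poorest libraries. Some S counts may rest on relatively few original molecules, but this mainly adds scatter without lowering the expected mean.

You should expect essentially the same normalized values in both groups, about 1,000 N and 100 S junctions per million mapped viral reads. The higher-threshold group may be somewhat more variable, especially for S, but the difference in viral load cancels on normalization, and one million reads is enough for this comparison.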